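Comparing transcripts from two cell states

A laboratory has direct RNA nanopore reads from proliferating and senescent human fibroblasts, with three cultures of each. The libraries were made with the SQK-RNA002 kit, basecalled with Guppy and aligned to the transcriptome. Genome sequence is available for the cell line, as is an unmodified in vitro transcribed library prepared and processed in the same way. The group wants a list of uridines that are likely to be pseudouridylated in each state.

Begin with the sequencing chemistry, because it determines what a miscall means. On RNA004, basecalling often reads pseudouridine correctly as U, so requiring U-to-C errors discards real sites. Such data are scored on Dorado's modification calls, less the background in unmodified RNA. These libraries, however, were made with RNA002, where the miscall is the established signal. The usual mismatch analysis is appropriate.

1. Remove positions that are variants in the cell line's genome, along with ambiguously mapped reads.
2. At each well-covered reference U, calculate the C fraction as C reads divided by the sum of C and U reads.
3. Calculate the same fraction in the unmodified library.
4. Keep positions with a significant excess over that control, correcting for multiple testing, and compare the replicate cultures.

Miscalling varies with sequence context, so the fraction is not an exact occupancy. Results differ between laboratories, and you should check that known pseudouridines covered by your reads show the expected excess. Confirm the candidates that matter most by an independent approach, such as chemical mapping.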